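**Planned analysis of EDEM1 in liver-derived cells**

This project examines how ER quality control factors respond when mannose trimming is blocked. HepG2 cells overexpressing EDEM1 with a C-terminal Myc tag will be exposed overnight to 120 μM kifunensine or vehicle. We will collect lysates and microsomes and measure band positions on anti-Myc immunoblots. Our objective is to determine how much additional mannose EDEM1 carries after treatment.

We will not simply divide the shift by 162 Da per mannose. EDEM1 loses its signal sequence slowly, and retaining it would add about 2–4 kDa, overlapping the 0.8–3.2 kDa expected from mannose. Under prolonged treatment, overexpressed EDEM1 can remain slower even after deglycosylation, although the evidence is narrow and qualitative.

The primary analysis will therefore compare denatured lysates with and without PNGase F on a single gel, with digests side by side and complete digestion verified. We will calculate:

Glycan contribution ≈ (treated − control mass before digestion) − (treated − control mass after digestion).

A residual difference will trigger extraction of microsomes in 0.1 M sodium carbonate, pH 11.5, for 30 minutes on ice, followed by ultracentrifugation through sucrose. Calreticulin and calnexin will serve as released and pelleted controls, respectively. An increased pelleted share of EDEM1 will support anchoring, provided separate solubilization in 1% Triton X-100 argues against aggregation.

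We will report any residual as evidence that mannose is an incomplete explanation. Signal retention will be claimed only with direct N-terminal confirmation.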